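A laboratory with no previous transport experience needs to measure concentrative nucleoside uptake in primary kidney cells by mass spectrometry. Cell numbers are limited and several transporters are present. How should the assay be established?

Measure the initial uptake of a stable-isotope-labelled nucleoside with and without sodium, while blocking equilibrative transporters. The difference is the concentrative component. Learn the handling on a cell line expressing a known CNT before using primary cells.

- Develop the LC-MS/MS method first. Labelled uridine is a good substrate because CNT1, CNT2 and CNT3 all carry it, and the label distinguishes it from endogenous uridine. Use a differently labelled internal standard and calibrators in cell extract.
- Seed collagen-coated 48-well plates and assay at confluence, as early in culture as possible, because CNT expression often falls quickly. Move to 96 wells if sensitivity permits.
- Use HEPES-buffered saline at pH 7.4 and 37°C, replacing sodium chloride with NMDG chloride for the control. Avoid sodium hydroxide when adjusting that buffer. Rinse and preincubate for ten minutes with 10 µM dipyridamole in both buffers.
- Add 1 to 10 µM substrate, keeping the blocker present. Sample at 0.5, 1, 2 and 5 minutes in a pilot, then use one time in the linear range, in triplicate.
- Stop with three rapid, ice-cold, sodium-free washes containing blocker. Extract with cold 80% methanol containing internal standard, and measure protein in the residue of the same well.

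Include a zero-time control for carryover and a well with 1 mM unlabelled uridine to show saturability. Once total activity is reproducible, add competitors at a few hundred micromolar. Inosine inhibits CNT2 and CNT3, while thymidine inhibits CNT1 and CNT3, so uptake sensitive to both suggests CNT3. Support those assignments with qPCR, and repeat in at least three donors.

If sodium dependence is weak while the positive control works, suspect loss of expression and try fresher cells. Permeable inserts are better when polarity matters, with substrate added apically, but they need more cells. Uridine is rapidly phosphorylated, so if little parent is recovered, shorten the incubation, measure the labelled nucleotides too, or use tritiated uridine, which captures both.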